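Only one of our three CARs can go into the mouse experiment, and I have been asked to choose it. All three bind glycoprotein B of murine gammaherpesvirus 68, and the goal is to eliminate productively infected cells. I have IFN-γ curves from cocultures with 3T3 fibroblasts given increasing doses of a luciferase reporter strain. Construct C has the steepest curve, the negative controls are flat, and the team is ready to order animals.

Choosing C assumes that its IFN-γ comes from meeting infected cells. But glycoprotein B is also on virions, which accumulate as the dose goes up. C could simply be the construct most readily triggered by free particles, and the negative controls would still be flat. I need to resolve that before we commit mice.

I will start by exposing all three constructs to purified virus with no fibroblasts present. The setup is 50,000 T cells per well, a virus-free baseline and 0.5–8 infectious units per cell, with supernatants taken at 24 hours. Irrelevant-CAR and non-transduced cells provide negatives, and anti-CD3/CD28 provides the positive. Any candidate that responds while the negatives do not is recognising virions. Alongside this, qPCR of culture medium at each infection dose lets me compare wells at matching genome counts. Similar output would mean particles could explain that candidate's curve. I will not rank on subtracted values, since the stimuli may interact.

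The ranking should rest mainly on lysis. After finding a day when unpermeabilised fibroblasts stain well for glycoprotein B, I will coculture for six hours. For each construct, I will divide supernatant luciferase by the reading from infected wells with no T cells, then ask how far it exceeds the non-transduced ratio. Uninfected fibroblasts expressing the glycoprotein will provide a separate test of cell-bound antigen.

Viral load is no shortcut, as cytokines alone can lower it appreciably. I will gauge that by putting cell-free coculture supernatants on other infected fibroblasts, with and without IFN-γ neutralisation. I will also give the targets an unrelated antigen and follow its matching CAR across doses, in case infection suppresses T cells. Masking of suppression by virions is plausible but not established.

I will recommend the construct with the most convincing specific lysis of surface-positive targets. Responding to virions would not disqualify it, but its IFN-γ would then be reported as arising from cellular antigen, particle antigen or both.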